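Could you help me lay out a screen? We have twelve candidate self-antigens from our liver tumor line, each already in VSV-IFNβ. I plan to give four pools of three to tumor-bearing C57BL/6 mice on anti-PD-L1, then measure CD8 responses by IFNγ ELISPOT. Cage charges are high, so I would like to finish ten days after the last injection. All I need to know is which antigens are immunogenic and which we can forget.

Budget for about three more weeks of housing. The anti-tumor response can still be growing when antiviral kinetics would predict contraction. With each vector at a third of its full dose, a real response can be at background on day 10 and detectable by day 30, and you should expect the same of a pool given with blockade. The delayed rise is known for Lcn2 with your vector, strain and tumor type, which is good reason not to reject your candidates early.

1. Put the deciding harvest on the calendar now, about 30 days after the last injection. Start treatment early enough that controls will not reach their humane endpoint first. Log all losses, since assaying only survivors can exaggerate responses.
2. Use 3 × 10^6 pfu of each vector in every pool.
3. Give one control group 9 × 10^6 pfu of an irrelevant-antigen vector with identical anti-PD-L1 treatment, and give another anti-PD-L1 alone. These matter because responses to other tumor antigens could contribute to your counts.
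4. Plate purified CD8 cells with your liver tumor cells for a 48-hour IFNγ ELISPOT. Add unstimulated wells for background, plus unrelated tumor cells and each candidate's peptides for specificity.
5. For each mouse, work out net spots per million: (stimulated spots − unstimulated spots) × 10^6 / CD8 cells plated. Keep candidates that beat the vector control from the same harvest.
6. Take the candidates that remain negative and give each separately at 10^7 pfu, with a control at that dose.
7. Test the keepers for tumor control in their own experiment. An antigen can raise CD8 cells without adding any survival to anti-PD-L1.

If the money covers only one harvest, spend it on day 30, and forget an antigen only after it also fails alone at full dose.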